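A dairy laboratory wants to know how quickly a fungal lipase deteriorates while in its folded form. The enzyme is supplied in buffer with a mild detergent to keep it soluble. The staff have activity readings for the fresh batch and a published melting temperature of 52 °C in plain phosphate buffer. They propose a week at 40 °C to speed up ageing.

The published midpoint, Tm, excludes the detergent. Ageing data reflect whichever forms are present. With two states, unfolded/folded = exp[−(ΔH/R)(1/T − 1/Tm)], where ΔH is unfolding enthalpy, R is the gas constant and temperatures are in kelvin. Detergent that preferentially binds unfolded protein raises this ratio, lowering the midpoint. Thus 0.75% CHAPS apparently moves scaffolded trimeric SARS-CoV-2 receptor-binding domain from about 49 to 37 °C, requiring holds near 25 °C. Preferential binding to folded protein does the reverse, and reported shifts are mixed. Therefore, measure the lipase's melting curve with and without detergent, then hold 10–12 °C below the formulation's Tm, before unfolding begins.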